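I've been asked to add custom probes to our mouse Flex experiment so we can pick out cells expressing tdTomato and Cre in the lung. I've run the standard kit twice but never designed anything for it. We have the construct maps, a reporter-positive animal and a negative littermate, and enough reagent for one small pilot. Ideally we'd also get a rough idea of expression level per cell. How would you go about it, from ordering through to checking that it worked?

Design three nonoverlapping probe pairs per transgene using 10x's custom probe technical note, with 25 targeting bases per half. Don't economize here, since pairs can differ greatly and one may supply most counts. Check your actual Cre variant, screen against the mouse transcriptome, and remember that tdTomato's repeats can double binding sites.

Order oligo pools with the right-hand probes 5' phosphorylated and handles and barcodes matching your kit version. Spike them in at hybridization, and add both genes to the Cell Ranger reference and probe CSV.

Run both animals under separate barcodes, set thresholds from the negative, and compare the positive fraction and cell types with fluorescence. Ideally the negative carries the unrecombined reporter, revealing leak. Check each pair in the raw probe matrix, confirming the strongest marks the expected cells, and redesign weak pairs if detection is poor.

Normalized counts give rough levels within each gene. Cre will be sparse, so zeros mean little, and a lox-stop tdTomato reports past recombination rather than current Cre expression.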